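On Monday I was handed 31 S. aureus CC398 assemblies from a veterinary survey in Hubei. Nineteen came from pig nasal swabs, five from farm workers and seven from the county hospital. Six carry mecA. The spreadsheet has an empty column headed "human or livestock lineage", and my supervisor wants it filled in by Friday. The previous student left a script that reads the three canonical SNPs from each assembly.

The script can only tell me who belongs to the livestock clade familiar from Europe and North America. China also has its own animal-adapted clade, which includes pig MRSA and carries the human alleles. I should provisionally expect my pigs to come out "human", and copying that into the column would suggest they had recently caught it from people.

So the references are the main job. I need Chinese animal genomes alongside regional worker and patient genomes and an international set. I must not filter downloads to MRSA, because that would discard most of the regional clade.

Next I will align the core genome, mask recombination and build a tree with branch support. The script will mark the classic livestock clade. Simply halving the tree would repeat its mistake, so I will plot host, SCCmec, resistance genes, scn, chp and sak across every clade.

My column needs four possible answers. Classic livestock means membership of the clade with livestock SNPs, usually with tet(M). Regional livestock means human SNPs, a supported place among animal isolates and an incomplete or absent immune evasion cluster. There I would look for tet(L), aac(6')-aph(2'') and erm(B), often on one island, perhaps with fexA or an SCCmec partly resembling type IX. Human-associated means grouping with human isolates, generally with immune evasion genes and, in hospital MRSA, typically a truncated type V cassette. Everything else is unresolved.

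To get local markers, I will request farm and hospital collections from the same period. A gene qualifies if it occurs in at least 70% of both isolates and sequence types in one setting and under 30% of both in the other. Counting sequence types limits domination by one clone, though farm markers will probably still reflect CC9.

Finally, I will check that hosts and genes agree within each clade. I cannot trust aac(6')-aph(2'') alone, as hospital ST239 and ST5 often have it. If a patient falls among the pigs, I will report livestock ancestry without claiming exposure.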